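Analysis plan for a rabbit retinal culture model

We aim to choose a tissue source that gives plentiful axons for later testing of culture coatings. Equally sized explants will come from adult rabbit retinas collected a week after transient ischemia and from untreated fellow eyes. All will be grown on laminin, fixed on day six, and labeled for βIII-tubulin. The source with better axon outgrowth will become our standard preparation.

Outgrowth is usually scored as total labeled area, but that can reward glial migration. Ischemia draws out more Müller cells and astrocytes, some expressing βIII-tubulin, which can enlarge the area without adding axons. We will therefore co-stain for the glial marker GFAP and choose the source by blinded counts of thin, continuous, tubulin-positive, GFAP-negative fibers crossing a boundary 200 µm beyond the tissue. Evidence for this bias is limited and comes from rats, so we will check its size in rabbits by measuring the glial share of labeled area in both groups.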